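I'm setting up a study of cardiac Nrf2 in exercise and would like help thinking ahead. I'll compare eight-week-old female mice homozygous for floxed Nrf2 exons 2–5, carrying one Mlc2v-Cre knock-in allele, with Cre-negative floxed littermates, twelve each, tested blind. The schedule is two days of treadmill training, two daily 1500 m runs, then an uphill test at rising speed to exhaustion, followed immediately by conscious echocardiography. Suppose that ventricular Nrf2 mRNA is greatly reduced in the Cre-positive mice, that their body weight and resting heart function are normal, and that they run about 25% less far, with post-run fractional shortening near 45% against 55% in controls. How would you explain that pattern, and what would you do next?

Deletion in skeletal muscle deserves a thought, because Mlc2v is also expressed in slow fibres. However, these make up little of a mouse's running muscle, and weak legs would not readily explain poorer ventricular contraction after a shorter run. Normal resting function with lower post-run shortening points to a cardiac deficit exposed by stress.

Next, I would compare dobutamine responses at matched heart rates and measure ventricular antioxidant targets, oxidative damage and mitochondrial respiration. Include Cre-only mice and soleus Nrf2 measurements as routine validation of the line.

The best explanation is that cardiomyocyte Nrf2 helps sustain contraction during strenuous exercise, and its loss reduces cardiac reserve and endurance.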